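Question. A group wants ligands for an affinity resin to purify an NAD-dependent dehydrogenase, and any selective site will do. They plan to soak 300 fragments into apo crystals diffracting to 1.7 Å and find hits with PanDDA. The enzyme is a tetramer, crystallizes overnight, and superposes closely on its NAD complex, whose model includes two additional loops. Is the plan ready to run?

Model answer. PanDDA treats departures from the average density of many crystals as possible ligands. Whenever anything unusual counts as a find, ordinary variation across many observations can outnumber real finds. Wildlife surveyors who accept every dropping as proof of residence overcount occupied plots, because old droppings sometimes look fresh.

Here, loops modelled only with NAD are probably mobile without it. They will differ between crystals and generate events with no fragment present, however good the resolution. Useful resin ligands could be buried among them, so the plan needs changing.

The group should co-crystallize with saturating NAD to order the loops, starting with 5 mM and omitting substrates. This costs little, since ligands for the NAD pocket would probably be unselective. They should confirm that NAD and loop density survive a mock soak, then analyze about 40 solvent-only crystals with a few fragment soaks, committing the library only if the loops stay quiet.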